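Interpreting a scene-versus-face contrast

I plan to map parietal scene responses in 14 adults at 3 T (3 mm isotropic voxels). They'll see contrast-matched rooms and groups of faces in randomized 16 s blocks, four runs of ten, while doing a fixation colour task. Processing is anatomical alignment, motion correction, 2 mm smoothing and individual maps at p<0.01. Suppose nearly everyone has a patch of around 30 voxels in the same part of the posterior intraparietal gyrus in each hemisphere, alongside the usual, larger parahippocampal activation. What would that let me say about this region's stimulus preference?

If the conclusion that this region prefers scenes turned out to be wrong, despite good alignment and a normal parahippocampal response, the first step to suspect would be the thresholding. An uncorrected p<0.01 passes about one null voxel in a hundred, and 2 mm smoothing does little to suppress noise in 3 mm voxels. A small patch in one person could therefore be spurious. However, light smoothing also makes large chance clusters less likely, and 30 voxels is about 0.8 mL of tissue. Noise would have to produce such a cluster at the same anatomical site, in both hemispheres, in nearly all 14 people. That is very unlikely.

A scanner or session artifact could recur across people, but it would also have to follow the stimulus. Drift and coil sensitivity do not track randomized blocks, and this site is far from the air cavities that cause the worst susceptibility effects. Stimulus-linked head motion tends to produce rims along tissue edges, and is a poor explanation for matching focal patches across participants.

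The remaining possibility is that the response is real but described too broadly. Rooms and faces differ in rectilinear edges, depth and spatial layout even after contrast matching. The fixation task limits differences in gaze and attention, but two categories cannot reveal which image property matters. This limits the explanation of the preference without undermining its existence.

The result would support a reproducible, bilateral region in the posterior intraparietal gyrus that responds more to these scenes than to faces, even when the images are irrelevant to the task. It can reasonably be called scene-preferring by the same contrast that identifies the parahippocampal place area. Claims of selectivity over objects in general, or of a role in navigation, would need further conditions, and the size of the preference should be estimated from runs not used to define the patch.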